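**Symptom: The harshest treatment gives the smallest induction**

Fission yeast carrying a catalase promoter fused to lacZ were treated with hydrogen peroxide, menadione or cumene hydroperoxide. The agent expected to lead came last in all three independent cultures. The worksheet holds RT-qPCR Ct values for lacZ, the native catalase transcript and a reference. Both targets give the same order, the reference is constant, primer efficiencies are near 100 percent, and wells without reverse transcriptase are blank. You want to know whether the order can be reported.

**Possible cause to consider.** An unexpectedly weak response deserves suspicion when it comes from β-galactosidase activity. Oxidizing compounds can spoil that protein or interfere with its synthesis, making a powerful inducer appear feeble. Check which quantity was actually recorded.

**Diagnosis.** This worksheet contains Ct values. The strain carries lacZ, but its message was measured directly, so the condition of the enzyme never enters the result. Testing the compounds on extracts or on an unregulated fusion would add nothing to this comparison. The steady reference, efficient primers and blank control wells support the normal analysis, and the native gene agrees with the fusion.

**Action.** Proceed with the usual relative expression calculation. For each sample, take the reference Ct away from the target Ct to get ΔCt. Fold change is then 2^(ΔCt untreated − ΔCt treated). Summarize the three cultures with their spread, and report the order wherever the differences exceed that spread. State the doses and sampling time, since the conclusion applies to those conditions. A harsher treatment need not be a better signal for a particular promoter.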